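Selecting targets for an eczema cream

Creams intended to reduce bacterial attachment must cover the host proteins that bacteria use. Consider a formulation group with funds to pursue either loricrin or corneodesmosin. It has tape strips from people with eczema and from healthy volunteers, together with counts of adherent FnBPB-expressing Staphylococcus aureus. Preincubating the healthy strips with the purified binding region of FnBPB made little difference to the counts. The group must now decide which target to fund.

Neither target should be dropped on this evidence. FnBPB contributes to biofilm accumulation, and its binding region, once lodged on a corneocyte, may tether bacteria through their own FnBPB. Attachment gained in this way could conceal attachment lost at the ligand. Clumps can appear even in ordinary phosphate-buffered saline without supplementary zinc.

The decisive change is to compete with another loricrin-binding protein, the N2N3 domain of ClfB. Material from each of at least three donors is divided among buffer and 6 µM ClfB, FnBPB or nonbinding ClfA domain. After 40 minutes at room temperature, it is washed and incubated for one hour at 37 °C with bacteria lacking redundant adhesins. An adhesin-negative strain defines background. A blinded observer scores at least ten cells per condition, reporting the clumped fraction and each donor's mean count as a percentage of buffer.

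Inhibition by ClfB but not ClfA keeps loricrin in consideration, although ClfB's other ligands could contribute. Support for this approach is narrow, and tethering is unproven. Because eczema corneocytes expose additional corneodesmosin, the group should pilot the comparison on patient strips before committing its funds.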